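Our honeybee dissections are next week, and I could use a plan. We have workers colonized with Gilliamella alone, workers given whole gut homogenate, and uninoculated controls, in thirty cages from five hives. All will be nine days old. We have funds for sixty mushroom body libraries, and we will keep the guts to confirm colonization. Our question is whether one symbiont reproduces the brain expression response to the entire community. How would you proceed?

Save every gutted thorax and abdomen at −80°C, unwashed and unhomogenized, so that surface hydrocarbons can reveal each bee's maturation state before you commit to libraries. Nine-day-old caged workers can be nurse-like or forager-like, in proportions that vary widely among cages. This distinction can involve an order of magnitude more genes than gut bacteria do, and it is especially marked around the mushroom bodies. Two treatments could look alike merely because both samples were rich in forager-like bees.

On dissection day, draw around eight bees randomly from each cage. Also catch returning pollen foragers and nurses with pollen-filled guts at the five hives. Take body and gut weights, and have someone unaware of treatment rate the hypopharyngeal glands from 1 (degenerated) to 5 (fully developed) as the brains come out.

For the chemistry, use a ten-minute hexane extraction, evaporate to roughly 100 µL, and balance all three treatments across gas chromatography–mass spectrometry runs. Exclude failed extracts, non-hydrocarbon peaks, compounds always under 0.1%, and compounds detected in less than half of every treatment's samples. Divide each remaining peak's area by the summed hydrocarbon area.

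Apply Ward's clustering to Euclidean distances, and let the hive bees identify the clusters. Confirm that these separate in a Bray–Curtis ordination and that the forager-like group is lighter, with poorer glands. Retain an intermediate class if one appears.

Now tabulate states by cage and treatment, and fit a binomial mixed model of state on treatment to the whole random sample, with cage within hive as random effects. Decide the selection rule in advance. Without a treatment effect, balance states across groups, or use just the majority state if the other is scarce. With one, sample randomly and report results both with and without adjustment, since maturation is then part of the response.

Model expression ~ treatment + state + batch, keeping those random effects, and assess overlap between treatment and state genes with a hypergeometric test. The payoff from adjusting remains an inference, so see whether dropping state changes your conclusion.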